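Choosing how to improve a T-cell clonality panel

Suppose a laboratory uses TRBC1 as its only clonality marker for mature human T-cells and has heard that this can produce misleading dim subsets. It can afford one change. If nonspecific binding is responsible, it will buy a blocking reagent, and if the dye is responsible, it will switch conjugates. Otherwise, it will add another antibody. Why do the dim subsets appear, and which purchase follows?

The dim signal is an artefact of the assay, but its mechanism is unknown. It appears in CD4+ and CD8+ cells and in benign and neoplastic specimens. These observations do not identify a cause, so buying a blocker or a new conjugate would be acting on a guess.

The choice can nevertheless be made, because staining TRBC2 together with TRBC1 is known to resolve the subsets. It also corrects mistaken isoform assignments. Weak TRBC1 staining invites the label "TRBC1-positive", yet about two-thirds of neoplasms with that appearance are TRBC2-restricted.

A workable pairing is JOVI.1-FITC with anti-TRBC2-AF647 in a single tube, titrated to separate a normal control clearly. The analyst identifies the suspect αβ population by its other antigens, collects at least 200 of its events, and divides the number positive for TRBC2 by the number positive for TRBC1. Restriction is indicated below 0.18 or above 5.7. Populations that remain weak or unstained are examined for both isoforms in the cytoplasm.

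The laboratory should spend its money on anti-TRBC2.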